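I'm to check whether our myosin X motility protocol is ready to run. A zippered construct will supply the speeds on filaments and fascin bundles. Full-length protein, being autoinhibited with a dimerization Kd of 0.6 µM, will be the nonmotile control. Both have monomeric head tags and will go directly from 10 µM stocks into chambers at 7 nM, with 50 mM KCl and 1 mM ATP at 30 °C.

The control assumes that a sample's state depends only on its present concentration. Just after a big dilution, its history matters too, because whatever assembled earlier has to dissociate before the new equilibrium applies. I could estimate that delay from a generic on-rate, but I wouldn't trust the result enough to call anything inactive.

Our supposed blank is 2% dimer on paper, yet 84% dimer moments before loading. Autoinhibition needn't silence every molecule. When it moved, we'd be tempted to blame contamination and discard our best record of native behaviour.

The protocol needs revising. Full-length myosin X loaded this way gives enough runs to analyse without cargo, probably because stock dimers are slow to part, so I'll make it the primary sample and use a chamber without ATP as the negative control. The stock stays at 10 µM until each chamber is prepared, and each dilution is loaded immediately. At 5–10 frames per second, I should capture speeds of roughly 660 nm/s on bundles and 310 nm/s on single filaments. If we still want the zippered construct, I'll accept its data only once its speed and steps match those of the freshly diluted full-length protein on both tracks.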